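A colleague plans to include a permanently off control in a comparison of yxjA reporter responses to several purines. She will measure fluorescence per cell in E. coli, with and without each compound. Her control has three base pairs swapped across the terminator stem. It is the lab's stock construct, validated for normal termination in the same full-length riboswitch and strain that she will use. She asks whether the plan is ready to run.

Yes, it is ready. Swapping several stem pairs can weaken termination even when the hairpin stays complementary, leaving an intended off control bright. With an untested design, that would justify adding swaps one at a time and checking any bright mutant without its aptamer.

Her exact terminator, however, is already known to work in this complete riboswitch and this host. A new mutant series or deletion construct would only answer that question again. She should use the stock control directly, run it beside the unswapped reporter and blanks, and proceed with the purine comparison.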